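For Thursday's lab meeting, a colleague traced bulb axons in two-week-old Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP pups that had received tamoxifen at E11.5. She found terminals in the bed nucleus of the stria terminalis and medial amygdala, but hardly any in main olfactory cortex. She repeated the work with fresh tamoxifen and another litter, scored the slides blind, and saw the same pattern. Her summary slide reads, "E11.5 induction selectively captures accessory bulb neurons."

The slide claims more than the labeling supports. This reporter barely reveals main bulb mitral cells even when the driver captures them, and the second litter inherited the same blind spot. She should induce at E12.5, when mitral tagging peaks, to see whether it can show their axons at all. She should also repeat E11.5 with ROSA26-TRE-mGFP, using the same drivers and dose, and expect main bulb projections to emerge. For Thursday, the slide should read, "Accessory projections were detected with this reporter; other populations may also be tagged."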